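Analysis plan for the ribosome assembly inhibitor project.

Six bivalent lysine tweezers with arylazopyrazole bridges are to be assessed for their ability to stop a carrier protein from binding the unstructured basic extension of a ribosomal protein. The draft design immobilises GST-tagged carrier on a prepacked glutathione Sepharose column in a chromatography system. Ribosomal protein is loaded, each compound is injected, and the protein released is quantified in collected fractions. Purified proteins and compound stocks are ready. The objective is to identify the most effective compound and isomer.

The primary endpoint will be the shift in apparent KD measured by fluorescence anisotropy in solution. Column release is unsuitable because these tweezers can bind glutathione Sepharose, potentially losing free compound or anchoring prey, and so favouring whichever compound passes through freely. It also demands displacement of an existing complex, which may fail when binding is tight.

Measurements. A Cy5-labelled peptide spanning the extension will be synthesised and used at 50 nM in PBS. Carrier will be titrated to saturation with solvent alone to give the reference KD. Fresh peptide will then be preincubated with each compound at a common soluble concentration, initially 20 µM, after irradiation at 520 nm (E) or 365 nm (Z). Carrier will be added afterwards from a stock containing identical peptide and compound concentrations. Incubation times will be fixed, and samples will be reread to detect drift.

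Fitting. Each curve will be fitted to r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F). Here S = F + x + KD, F and x are total peptide and carrier, and r0 and rmax are the starting and saturating anisotropies.

Decision rule. Compounds will be ranked by apparent KD divided by reference KD, and the largest reproducible ratio will be selected. Those indistinguishable from solvent will be dropped. Curves without a plateau will be extended where possible, regardless of R², and compounds unresolved by their confidence intervals will be tied.

Controls. We will monitor total intensity, free dye and aggregation, and will not count quenching as inhibition. Loose bait-free resin will be incubated with prey and each compound. Only compounds causing neither persistent yellow colour nor added prey retention will undergo full-length confirmation on resin.

Limits. The approach has a small evidence base. Ratios are not Ki values, and a peptide may miss isomer effects that require the whole protein.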